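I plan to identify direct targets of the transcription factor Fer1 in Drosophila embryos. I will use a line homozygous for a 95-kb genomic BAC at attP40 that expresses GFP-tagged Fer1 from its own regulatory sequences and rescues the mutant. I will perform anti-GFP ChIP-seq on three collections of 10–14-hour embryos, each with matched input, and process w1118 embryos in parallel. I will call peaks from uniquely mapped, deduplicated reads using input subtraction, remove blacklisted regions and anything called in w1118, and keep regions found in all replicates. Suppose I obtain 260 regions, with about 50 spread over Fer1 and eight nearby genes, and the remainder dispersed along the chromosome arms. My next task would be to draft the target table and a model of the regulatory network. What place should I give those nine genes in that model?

About a fifth of my regions fall over nine neighboring genes, and those genes surround the very locus I supplied on a BAC. A 95-kb fly clone could easily carry all nine. Reads from the attP40 copies will map back to the native locus, and will count as unique because the reference contains that sequence only once. With the endogenous copies present, I have four copies of this interval against two elsewhere.

Matched input contains the extra copies too, so a true local ratio should largely cancel them. Subtraction need not. If open chromatin or sticky DNA gives a small excess in the immunoprecipitate, doubling the template doubles that excess, and the higher counts help weak bumps pass the threshold. Fer1 is probably expressed in a small share of embryonic cells, while every cell contributes BAC DNA to this background.

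My other filters offer little protection. The w1118 embryos control for antibody cross-reactivity but lack the BAC, so the same bumps could stay below threshold there. Deduplication keeps the extra fragments because they are independent molecules. A standard blacklist knows nothing about my transgene, and all three collections share it, so the artifact would replicate well. Rescue shows that the tagged protein works, without validating any peak.

Could this be real autoregulation and control of a gene cluster? Fer1 may well bind its own enhancer, but I would expect a few distinct summits. Fifty regions in roughly 95 kb would mean one every two kilobases, across genes whose only known connection is proximity. Even real binding there could be on the transgene rather than at the native locus. I think the cluster is very likely to be mostly a product of the BAC, although it could hide a true site. This concern does not extend to the roughly 210 dispersed regions.

I will give the nine genes no place in the model for now, which means no hub and no Fer1 feedback loop. I will check the BAC endpoints against the cluster and list everything inside them separately as unresolved because of the transgene. The target table and network will be drafted from the regions outside that interval, as candidate direct targets.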